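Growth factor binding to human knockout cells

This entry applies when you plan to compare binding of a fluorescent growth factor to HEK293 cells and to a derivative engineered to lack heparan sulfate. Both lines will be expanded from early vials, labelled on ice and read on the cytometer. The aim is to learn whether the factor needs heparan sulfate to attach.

Expansion gives any heparan sulfate producers time to multiply. A takeover within weeks is known from one deficient CHO stock, which is reason to check this human line.

1. Rest trypsinised cells from the assay passage for an hour so they recover.
2. Stain both lines for heparan sulfate, with a viability dye and secondary-only control to exclude false positives.
3. Inspect the flow histograms, because positive knockout cells can mask dependence.
4. Proceed with a positive parent and uniformly negative knockout. Subclone a mixed stock or obtain a verified replacement first.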